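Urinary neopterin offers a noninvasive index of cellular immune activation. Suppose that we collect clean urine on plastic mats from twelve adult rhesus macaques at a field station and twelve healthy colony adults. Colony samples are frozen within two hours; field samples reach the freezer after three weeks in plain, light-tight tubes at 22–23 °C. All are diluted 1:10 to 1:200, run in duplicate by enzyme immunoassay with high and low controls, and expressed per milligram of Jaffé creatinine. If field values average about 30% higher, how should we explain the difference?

The field samples spent three weeks warm and unpreserved, and the reported value is a ratio, so both substances had to survive. Darkness protects neopterin from its main weakness, light, but does nothing for creatinine. Urine from a mat is not sterile, however clean it looks, and over weeks bacteria can multiply and consume creatinine, while some also converts to creatine.

Could that loss be large enough? With neopterin unchanged, creatinine need only fall by about 23% to raise the ratio by 30%. That would be implausible in two hours, but is credible after three weeks at 22–23 °C. It would also affect only the field group and push in the observed direction. Duplicates and assay controls would look fine, because the assays would be correctly measuring what remained in the tubes.

We therefore cannot attribute the difference to immune activation. Field animals may well carry more infections, but storage is completely confounded with location and could account for some or all of the gap.

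To separate the explanations, we should split fresh urine from several animals, collected on the same kind of mats, freezing one portion promptly and holding the other for three weeks under field conditions. Comparing neopterin and creatinine separately, per millilitre, will show which changes and by how much. Since bacterial losses vary between tubes, the population comparison itself is best repeated with promptly frozen samples from both sites.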